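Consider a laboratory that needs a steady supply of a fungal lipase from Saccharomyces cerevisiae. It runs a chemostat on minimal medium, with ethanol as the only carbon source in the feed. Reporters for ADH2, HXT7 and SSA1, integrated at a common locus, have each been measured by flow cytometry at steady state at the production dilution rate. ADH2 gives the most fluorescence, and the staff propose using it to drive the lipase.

A promoter measurement is most useful when the measured cells are in the same physiological state as the producing cells. That condition fails when strength on ethanol is used to predict output after glucose exhaustion in a minimal-medium batch, where ADH2 can fall far short. A steady-state ethanol chemostat undergoes no such transition. The reporters were also read under production conditions, so the proposal is sound.

The analysis is routine. For each strain, divide mean fluorescence by the square root of the product of mean forward and side scatter. This gives a value, N, corrected for cell size and complexity. With Nref from a similarly grown strain lacking GFP, expression above background is 100 × (N / Nref − 1) percent. Rank the promoters on this figure.

The laboratory should then put the lipase behind ADH2, carry the second-ranked promoter as a comparator, and measure biomass and enzyme titre once each vessel has settled. This confirms that the reporter's performance carries over to the real protein. A glucose batch time course would add nothing to the decision.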